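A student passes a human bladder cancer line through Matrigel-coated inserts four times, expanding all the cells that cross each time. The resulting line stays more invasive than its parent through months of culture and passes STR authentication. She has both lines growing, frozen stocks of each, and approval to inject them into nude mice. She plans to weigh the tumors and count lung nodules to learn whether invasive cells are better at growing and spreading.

**Question 1. Would tumors from the selected line show that its invasive cells are tumorigenic?**

They would not. Enrichment carries parental-like cells along, and the mouse imposes a new selection, in which those cells may produce nearly every tumor and metastasis. A mixture can remain invasive for months, and both components come from one donor, so neither stability nor authentication proves purity.

**Question 2. How can she find out which cells grew?**

She must compare each population's share of the inoculum with its share of every lesion.

Before injecting, she seeks a heritable marker by DNA-content flow cytometry and copy-number profiling, sorting distinct peaks first because bulk profiles blur mixtures. Failing that, she can barcode characterized clones.

She then quantifies the populations in the actual injection batch. Each DNA index is the G1 peak position divided by that of diploid human lymphocytes. Near-tetraploid G1 cells can overlap parental G2/M cells, so she excludes doublets and looks for their own G2/M peak at twice the signal. She ignores shifts within the coefficient of variation, roughly 2–4%.

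She keeps every tumor, recurrence and accessible metastasis unfixed, freezing part for DNA. She minces the remainder in 0.1 M citric acid with 0.5% Tween-20, filters through 50 µm mesh and stains with DAPI. After excluding mouse stroma, which peaks below human lymphocytes, she divides each population's count by total human tumor nuclei.

Because ploidy can change, she confirms ancestry with a second marker, such as an amplification confined to parental-like cells.

**Question 3. What could she conclude if the selected population were missing from the lesions?**

It was at a disadvantage in that mixture and host, and the growth belongs to the cells recovered. This would not show that invasiveness generally reduces tumorigenicity. To learn whether it forms tumors alone, she must purify or clone it, retest invasion and inject it separately.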